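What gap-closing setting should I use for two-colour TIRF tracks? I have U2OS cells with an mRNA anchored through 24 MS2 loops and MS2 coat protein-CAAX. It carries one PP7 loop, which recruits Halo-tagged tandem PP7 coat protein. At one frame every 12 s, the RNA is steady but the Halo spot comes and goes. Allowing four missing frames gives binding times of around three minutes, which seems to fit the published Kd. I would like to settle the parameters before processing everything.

No setting will recover dwell times from those movies. In this system the coat protein stays for roughly 3.6 s on average, whatever the in vitro Kd suggests, and the same loop keeps being refilled. Your three-minute tracks are almost certainly many visitors stitched together.

Record again with about 1 nM Halo ligand and 100 ms exposures every 0.3 s or faster. Close as few gaps as possible. For exponential dwells, choose the shortest reliably detected duration, t0, and keep visits at least that long. Sum their durations minus t0 each, including visits cut off by the end of tracking, and divide by the number of observed departures. That estimates the mean dwell.

Before calling it dissociation, confirm that the RNA persists, that laser power has little effect and that a roughly tenfold weaker loop shortens visits. A small photophysical contribution may remain.

If you also want the fraction of tethered mRNAs, use about 100 nM ligand, image every 2 s for 5 min, and count those with any colocalisation lasting at least 8 s.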